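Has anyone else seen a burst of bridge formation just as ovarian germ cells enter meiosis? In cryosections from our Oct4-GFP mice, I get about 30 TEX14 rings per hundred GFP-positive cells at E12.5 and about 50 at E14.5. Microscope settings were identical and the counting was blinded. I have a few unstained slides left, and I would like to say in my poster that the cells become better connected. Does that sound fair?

You would get about that increase with no new connections at all. TEX14 builds up on bridges that already exist, marking roughly half at the younger age and nine-tenths at the older one. Blinding cannot recover the unlabeled ones.

Use your spare slides for RacGAP plus TEX14, keeping GFP to identify germ cells, and image at intervals of 0.5 µm or finer. Leave TEX14 switched off while you count RacGAP rings or bars, following each through the stack to make sure it links two germ cells. Compare that count per germ cell between ages. Only then inspect TEX14, and give the share of bridges with patchy or complete labeling as a separate maturity measure. Counting just the double positives would repeat your current undercount.

Don't simply correct your numbers with my fractions, as they are not widely replicated and may depend on the antibody. If the poster is due before you can restain, label the axis "TEX14-positive bridges per germ cell" and say that maturation alone could explain the rise.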